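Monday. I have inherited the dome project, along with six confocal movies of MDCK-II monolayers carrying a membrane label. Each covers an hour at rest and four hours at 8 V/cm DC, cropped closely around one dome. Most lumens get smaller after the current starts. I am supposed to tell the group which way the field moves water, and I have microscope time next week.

These domes are attached to a sheet that migrates at this field strength, and the crops hide that sheet. Its movement could drain a lumen that transport is filling. Rim failure is the likely explanation, although it is unproven. Wider movies would show me the motion, but I also need to stop it.

I will titrate LY294002 on flat cultures at 8 V/cm, looking for just enough PI3K inhibition to stall them. I expect roughly 25 µM, as doubling that risks reversal. The silicone stencils must come off so they cannot absorb drug. Cells get an hour of pretreatment, then the same concentration continuously.

I need stimulated and sham dishes, both treated and untreated, with wide stacks every ten minutes. Some patches may keep crawling, so I will derive one speed threshold from shams before opening the volume data. Only domes below it count toward transport, and the others get their own panel.

If those stationary domes grow from baseline more than treated shams do, I will report inward transport and test whether ouabain reduces it. I cannot claim a rate, since LY294002 might affect pumping.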